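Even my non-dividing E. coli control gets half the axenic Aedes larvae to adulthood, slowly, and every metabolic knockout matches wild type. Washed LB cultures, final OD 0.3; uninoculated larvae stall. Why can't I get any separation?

My best bet is that you are feeding the larvae enough bacteria to hide the differences. OD 0.3 is roughly 10^8 cells per mL, and that much LB-grown biomass probably supplies nutrients whether or not the cells divide or have your pathway. The partial rescue by your non-dividing control fits that. A small inoculum must build its biomass from the larval diet, which tests its metabolism.

Run wild type, the non-dividing control and one or two promising knockouts at 10^8, 10^6 and 10^3 CFU per mL, verified by plating, alongside uninoculated larvae and heat-killed cells at the top dose. Use one larva per well, about 24 per condition, with fixed food and lighting, in about five independent runs. Rescue by killed cells would support the food explanation, although failure won't exclude it because heating damages some nutrients. Screen at 10^3 if wild type works reliably there, or titrate up to the lowest dose that does. Fatty acid degradation defects can be masked this way, but other pathways need testing.

The next suspect is the diet. Yeast, liver powder and fish food can supply what a knockout cannot make. If the control drops out at low doses but the knockouts still match wild type, try a half and a quarter of the ration, then fall back on a defined diet lacking the relevant nutrient. Growing the inocula in M9 with minimal required supplements also limits nutrients stored inside the cells, which washing won't remove.

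Also check that the control really isn't dividing, since an auxotroph can scavenge from food, revert or be contaminated. Plate the rearing water on days zero, two and five, using supplemented and plain agar if it is an auxotroph. Rising counts mean growth, while colonies on plain agar suggest reversion or contamination and call for a fresh stock. Count the knockouts and wild type too, in water and fourth instars. Fewer adults with normal counts point to a metabolic contribution, which you should confirm by complementation. Low counts may just mean poor growth or colonisation.

Finally, score time to pupation daily and measure adult wing length, separately by sex. Percentage emergence saturates easily, so check any timing records you already have, but lower the dose first, since finer readouts won't remove the masking.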